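A plaque assay is meant to count the parasites that survive a drug, each revealing itself by clearing a patch of host cells. But some Toxoplasma mutants survive while multiplying very slowly. Their wells look empty at the standard week, and need about twelve days to show patches.

The general point is that a test timed for vigorous performers gives failing marks to those that merely take longer. Try that on the following problem.

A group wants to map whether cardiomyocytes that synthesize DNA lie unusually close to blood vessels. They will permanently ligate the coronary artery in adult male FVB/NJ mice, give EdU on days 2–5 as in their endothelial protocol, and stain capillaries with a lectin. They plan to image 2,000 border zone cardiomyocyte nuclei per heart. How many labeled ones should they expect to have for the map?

Notice that the timing was inherited from a different, briskly responding cell type. Whenever that happens, a slower population may be examined before it has begun. The last injection is the equivalent of fixing the wells, and the cardiomyocytes are the parasites yet to make a patch. The group should expect about one labeled nucleus per heart, or none. They would have no map, and might decide there was nothing to map.

The parasites can't tell you when to look instead, and the matching twelve days are a coincidence. In this mouse model, cardiomyocyte DNA synthesis happens to crest around days 12–15, roughly tenfold or more above the first week. Postponing harvest won't capture it, because each EdU dose acts briefly. Inject 200 µg daily on days 12–15 and collect on day 17. Expect about 0.5% labeling at the border, or ten nuclei in 2,000, and map the infarct's surviving cardiomyocytes too, where about 2% label.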